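A flash of light knocks an electron out of an excited molecule, announcing which state the molecule is in. Chemists use such flashes to follow relaxation step by step. But a lingering intermediate can escape notice, possibly because the flash lacks the energy to ionise it, making relaxation look too quick.

An antibody can likewise lose sight of a protein once the enzyme PNGase F has stripped its sugars. The protein is still there, but the blot is blank, possibly because the enzyme alters an amino acid where the antibody binds. In both cases, a change of form passes for disappearance.

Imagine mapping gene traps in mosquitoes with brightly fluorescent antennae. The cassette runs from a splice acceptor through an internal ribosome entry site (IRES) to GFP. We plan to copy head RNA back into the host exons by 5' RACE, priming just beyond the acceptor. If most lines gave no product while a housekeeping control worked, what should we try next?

These primers are as selective as the flash or the antibody, so their silence would exclude only messages bearing their binding sites. Splicing could be what changes the form. It can ignore the designed acceptor and join host exons to a cryptic one barely ahead of the reporter, deleting the IRES from a trap that still glows. The evidence covers one construct, but blaming scarce RNA could mean discarding useful lines.

Move the primers into GFP's coding sequence, which the glow shows to be present in the message. Begin reverse transcription 200–300 bases from its start, then amplify from 120–180 and 50–100. This should recover the missing products, perhaps shorter than the cassette map predicts. Sequence them, and accept a junction where a host splice donor meets the base following an AG in the cassette.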